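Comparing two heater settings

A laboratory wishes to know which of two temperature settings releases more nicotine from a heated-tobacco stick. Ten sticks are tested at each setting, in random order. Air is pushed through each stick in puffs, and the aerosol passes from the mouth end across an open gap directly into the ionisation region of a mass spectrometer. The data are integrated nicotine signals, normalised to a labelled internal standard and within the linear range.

Run order needs particular care when heated-tobacco aerosol passes through reused tubing and a filter. Growing deposits can then absorb nicotine, weakening and delaying later signals, so that only the earliest sticks are dependable. This arrangement has neither a transfer line nor a filter to hold such deposits, and ordinary replicate analysis applies.

After routine blank and standard checks, average all ten sticks at each setting. Report both means, their standard deviations and a confidence interval for the difference. Early and late sticks carry equal weight.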